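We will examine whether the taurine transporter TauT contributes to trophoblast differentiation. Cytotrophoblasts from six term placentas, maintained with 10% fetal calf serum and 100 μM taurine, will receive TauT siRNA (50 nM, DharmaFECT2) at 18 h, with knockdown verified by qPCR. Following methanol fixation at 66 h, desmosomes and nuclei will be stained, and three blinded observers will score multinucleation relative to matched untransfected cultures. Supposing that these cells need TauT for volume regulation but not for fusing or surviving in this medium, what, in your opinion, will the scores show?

I'll start with timing. Term cytotrophoblasts barely divide, and they aggregate and fuse mostly between about 24 and 66 h. After transfection at 18 h, TauT protein should fall over roughly one to two days, overlapping the later part of fusion. If fusion and survival don't need it, though, any difference must come from the procedure or the scoring.

Could transfection itself impair fusion? Untransfected controls wouldn't separate that from losing TauT. However, 50 nM is an ordinary dose, delivered to cells that have already attached. To pull multinucleation from, say, 60% to 40% of nuclei, it would have to prevent a third of the fusion. I'd expect that with evident toxicity, whereas a tolerated transfection should cost a few points at most, as a rough estimate. A non-targeting siRNA would help attribute any unexpected drop.

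Could altered volume fool the observers? Even a 20% volume change shifts linear dimensions by only about 6%, and it leaves the number of nuclei within each desmosomal boundary unchanged.

I therefore expect similar multinucleation in knockdown and untransfected cultures, despite clearly reduced TauT mRNA. Both should lose internal desmosomes and form syncytia by 66 h, with placentas differing more from one another than the paired treatments do.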